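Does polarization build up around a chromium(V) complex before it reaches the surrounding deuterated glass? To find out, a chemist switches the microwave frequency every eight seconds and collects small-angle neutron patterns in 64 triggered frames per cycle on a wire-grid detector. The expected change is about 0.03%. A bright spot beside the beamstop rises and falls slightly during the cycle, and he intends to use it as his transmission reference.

**Should he divide by that spot?**

No. Detector pixels can oscillate with the framing by about 0.07%, with row-dependent phases, imitating a transmission change.

**Is removing the cycle average enough?**

No. The oscillation repeats every cycle, so it survives. It also spreads from the spot along the wires, and can cancel his low-Q signal.

**What should he do?**

He should measure matched solvent with identical cycling, framing, geometry and beamstop, to comparable precision. On a common scale, he subtracts each run's own cycle mean, then subtracts the solvent's remainder from the sample's at every Q and frame.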